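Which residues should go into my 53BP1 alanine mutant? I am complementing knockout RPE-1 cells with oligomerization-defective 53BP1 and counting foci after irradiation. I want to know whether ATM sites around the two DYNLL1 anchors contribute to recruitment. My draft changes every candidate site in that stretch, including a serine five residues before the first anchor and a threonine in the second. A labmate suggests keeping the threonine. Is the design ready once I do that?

Keep the serine too. DYNLL1 holds roughly eight residues, so alanine at that upstream position can weaken binding and add to damage at the second motif. Without oligomerization, foci can fail while some DYNLL1 still binds.

Protect each anchor, at least five preceding residues and a short downstream margin, including borderline positions. Mutate only sites outside those stretches in your main construct. Changing the neighbouring glutamine to block ATM is not a safe shortcut within them.

Separately, make serine-only, threonine-only and double mutants, and treat any other protected sites likewise. Compare quantitative co-immunoprecipitation and foci with the parent and a mutant lacking both anchors. Stay in your oligomerization-defective backbone, because intact oligomerization masks the defect.

Direct weakening is likely rather than proven, so measure binding before and after irradiation. No change points towards an altered contact, which you can check using unphosphorylated wild-type and mutant fragments.

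Normal foci with the main construct clear only the sites you removed. If foci and binding drop together, you have not yet shown a role for phosphorylation.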